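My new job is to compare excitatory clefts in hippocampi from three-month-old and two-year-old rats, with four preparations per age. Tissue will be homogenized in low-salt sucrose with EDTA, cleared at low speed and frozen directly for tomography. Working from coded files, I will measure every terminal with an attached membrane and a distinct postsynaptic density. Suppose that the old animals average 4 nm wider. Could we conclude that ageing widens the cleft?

Most people would ask about observer bias, but the coded files keep me from knowing the ages.

What bothers me is that each average will cover objects broken to different degrees. If the degree of breakage affects a dimension, the mean partly records how many objects broke each way. Anything that changes fragility can then appear to change structure.

My inclusion rule admits both terminals facing a sealed postsynaptic compartment and terminals carrying only an open scrap of membrane. I don't know whether old tissue yields more scraps. If it does, and their clefts are wider, I could credit ageing with something that happened in the homogenizer.

There is limited but relevant evidence that they are wider. With this kind of preparation, open patches can sit about 40 nm from the terminal, some 30% beyond the intact 31 nm, even with a normal-looking density. Sealed compartments stay around 32 nm. Perhaps they retain different adhesion molecules. For an open fraction f, I should expect a pooled mean near 32 + 8f nm, so going from one quarter open to three quarters would supply the whole 4 nm.

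The pooled result alone would therefore not support the claim. I'll trace each postsynaptic membrane in three dimensions first, score it as sealed, open or uncertain, and tabulate counts and widths by class for each preparation. Sealed terminals will be my internal control, checked against intact synapses. If the age difference vanishes within classes, the mixture explains it. If it repeats among sealed terminals that pass that check, I have a case for ageing.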